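A spoonful of manuka honey holds back bacteria partly through methylglyoxal and partly, it may be, through peroxide. Microbiologists add catalase to destroy the peroxide and credit it with whatever activity disappears. But catalase also weakens methylglyoxal's effect, for reasons still unknown, so peroxide can get too much credit.

I tell you this because subtraction measures everything a reagent removes, whatever its label says. Now to your plan.

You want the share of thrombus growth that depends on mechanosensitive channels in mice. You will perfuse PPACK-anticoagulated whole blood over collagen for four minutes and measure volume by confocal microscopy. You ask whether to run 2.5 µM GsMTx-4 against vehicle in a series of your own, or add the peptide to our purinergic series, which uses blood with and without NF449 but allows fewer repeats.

Your own series would rest on one subtraction, and anything else the peptide suppresses that helps build a thrombus would swell the answer. GsMTx-4 is your catalase, and the ATP-gated channel P2X1 is your methylglyoxal. In human platelets, this dose cuts P2X1 calcium responses by about 40%, and P2X1 supports thrombus growth in whole blood. I suspect you would overstate the mechanosensitive share in mice too.

Join the purinergic series. Honey researchers must estimate their second effect separately, but you can switch yours off. First, in Fura-2-loaded washed mouse platelets with external calcium and 0.32 U/mL apyrase, see whether GsMTx-4 reduces the response to 10 µM α,β-methylene ATP, and confirm that 1 µM NF449 abolishes it. Then run vehicle, GsMTx-4, NF449 and both, with matched solvent. Take your estimate from both drugs against NF449 alone.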